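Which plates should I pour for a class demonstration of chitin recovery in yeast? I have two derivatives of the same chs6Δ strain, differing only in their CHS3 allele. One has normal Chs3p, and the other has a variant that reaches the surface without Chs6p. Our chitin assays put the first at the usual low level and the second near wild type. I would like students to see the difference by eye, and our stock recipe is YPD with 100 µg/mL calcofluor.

Most people would reach for the stock YPD recipe, and here that is right. It becomes unreliable when you seek slight chitin gains across different trafficking mutants, because a high dose can inhibit cells with no added chitin, while a lower dose on YPD can miss real gains. Neutral-buffered synthetic complete medium with about 50 µg/mL suits that case.

Your strains share a host and already show a large chitin difference. Spot dilutions on your usual plates and on dye-free YPD, and expect the dye to inhibit the variant strongly.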